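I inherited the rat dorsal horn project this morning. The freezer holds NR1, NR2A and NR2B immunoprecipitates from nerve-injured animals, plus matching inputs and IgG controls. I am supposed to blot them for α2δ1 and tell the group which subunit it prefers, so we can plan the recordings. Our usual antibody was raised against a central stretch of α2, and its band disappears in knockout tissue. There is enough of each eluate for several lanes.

Our antibody could miss the pool bound to one subunit and create a false preference. Knockout validation cannot exclude that. Different glycosylation might be responsible, though the evidence is thin. I'll split each reduced eluate across blots for the α2 N terminus, δ1 and our central epitope, each with input and IgG. If the first two reproducibly exceed IgG, I'll call that subunit associated, even where our usual antibody shows nothing. I'll write "no detectable association" only when all three are negative and the bait came down well.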